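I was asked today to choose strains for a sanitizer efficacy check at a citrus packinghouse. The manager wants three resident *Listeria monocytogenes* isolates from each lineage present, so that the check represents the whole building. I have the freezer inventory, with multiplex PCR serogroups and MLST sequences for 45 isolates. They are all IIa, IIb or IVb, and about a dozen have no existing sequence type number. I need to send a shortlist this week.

The natural first move is to sort IIb and IVb into lineage I, put IIa into lineage II, and pick three from each pile. But that scheme could never give me a lineage III pile, even though packinghouses can harbor plenty of it. Some of its members have ORF2819 and read as IIb. I could omit a whole lineage, or choose one of its strains to represent lineage I.

So the unnumbered dozen come first. Any that match a member of an established clonal complex at six loci can normally inherit its lineage. For the others, I'll concatenate and align the seven genes alongside references covering all four lineages, then run neighbor joining. Clear clustering will decide the pile, whatever the gel showed. Shaky branches or conflicting genes will mean requesting a genome and leaving that isolate unassigned meanwhile.

I can't predict how many will move, since the evidence on how often this happens is thin. Perhaps none will. Once I know which lineages we actually hold, I'll pick three from each.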